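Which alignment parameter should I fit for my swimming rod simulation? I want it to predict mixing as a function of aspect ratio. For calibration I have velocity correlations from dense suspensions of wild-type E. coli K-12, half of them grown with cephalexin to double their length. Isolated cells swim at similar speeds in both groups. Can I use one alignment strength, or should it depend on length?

Hold off fitting, because that parameter could absorb stickiness. Cephalexin can make cells carrying Antigen 43 aggregate much more, even when isolated cells swim perfectly. Check both groups by microscopy or settling at your top density and longest recording time. If this adhesin causes clumps, collect new calibration data for both lengths in a Δflu strain. First verify that, untreated, it reproduces the parent's collective motion and chemotaxis, and that, elongated, it swims normally without clumping. Match volume fractions, and let the model allow equal or weaker collective motion in longer rods.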